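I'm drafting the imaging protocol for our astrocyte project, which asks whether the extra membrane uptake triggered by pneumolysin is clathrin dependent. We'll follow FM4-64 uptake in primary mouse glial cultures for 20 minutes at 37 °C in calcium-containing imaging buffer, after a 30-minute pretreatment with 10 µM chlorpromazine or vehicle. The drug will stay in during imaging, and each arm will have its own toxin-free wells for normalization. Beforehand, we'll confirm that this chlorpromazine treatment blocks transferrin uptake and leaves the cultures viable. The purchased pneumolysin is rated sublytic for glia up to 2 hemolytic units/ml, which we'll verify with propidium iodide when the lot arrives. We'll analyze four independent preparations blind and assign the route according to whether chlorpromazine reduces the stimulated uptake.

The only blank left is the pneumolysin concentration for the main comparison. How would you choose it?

The 2 hemolytic units/ml rating describes glia with untreated membranes, and half of yours will be loaded with chlorpromazine. Although 10 µM sounds modest, this amphiphile concentrates in lipid by a factor of a thousand or more, so it could reach around one molecule per hundred lipids. That is plausibly enough to change how pneumolysin inserts. The drug also inhibits calmodulin and disturbs acid sphingomyelinase, which could slow pore repair. Your checks test drug and toxin separately, so both could pass while the combination makes cells leak.

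Even a little leakage would matter. A pneumolysin pore is about 25 nm across, easily wide enough for FM4-64, and a cell holds tens of times more membrane inside than on its surface. Twenty minutes of endocytosis probably brings in one surface equivalent or less. If an extra 5% of cells became permeable and stained twenty times as brightly, the mean signal would roughly double. That could hide real inhibition and lead you to call the uptake clathrin independent.

Your toxin-free wells account for the drug's effects on basal uptake and dye fluorescence, but they have no pores and cannot reveal this interaction. The other obvious worries are covered, since the buffer supplies calcium for repair, continuous drug prevents recovery from the block, and transferrin will show that the block works. I can't be sure chlorpromazine will sensitize the cells, and it might even weaken the toxin, but I am confident that the supplier's limit can't be assumed to carry over.

I would therefore expand your planned propidium iodide check to 0, 0.25, 0.5, 1 and 2 units/ml, each with chlorpromazine and with vehicle, using the exact pretreatment, buffer, temperature and 20-minute exposure. Measure FM4-64 in sister wells, because the two dyes' emissions overlap. Then use, in both arms, the highest concentration that keeps propidium iodide entry at toxin-free levels in both and still clearly stimulates uptake with vehicle. If none meets those conditions, chlorpromazine cannot assign the route in this assay.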